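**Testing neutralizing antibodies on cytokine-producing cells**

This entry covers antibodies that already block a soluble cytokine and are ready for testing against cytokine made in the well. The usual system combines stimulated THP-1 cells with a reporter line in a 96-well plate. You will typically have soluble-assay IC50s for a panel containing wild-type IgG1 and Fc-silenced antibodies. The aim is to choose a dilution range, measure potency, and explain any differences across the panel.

A hasty forecast can put both IC50s about tenfold too low by assuming that silenced antibody keeps its potency and wild type gains. Continuous secretion next to reporters appears to make neutralization harder, and anchoring to CD64 only makes up the loss.

1. **Measure a baseline with premixed conditioned medium.** Use the same reporter throughout so that readout differences cannot masquerade as shifts.
2. **Predict baseline potency for wild type and a 5-20 times higher IC50 for silenced Fc.** This decision matters most because it sets the range. Expect no wild-type advantage if producers lack Fc receptors.
3. **Begin about 100-fold above the highest predicted IC50.** For a 70 pM baseline, twelve threefold dilutions from 100 nM should cover both curves.
4. **Prime THP-1 cells overnight with 10 ng/mL IFNγ.** Confirm CD64 expression, since anchoring requires it.
5. **Plate 250,000 producers and 20,000 reporters per well.** Add antibody together with 8 µg/mL R848 so that it is present when secretion begins.
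6. **Read at the signal peak.** Locate it with an antibody-free time course, expecting around 16 hours, to get the widest assay window.
7. **Fit four-parameter curves and average log IC50s across experiments.** Require both plateaus, because incomplete curves give unreliable midpoints.
8. **Report each shift from baseline and the ratio between antibodies.** The ratio alone cannot show which antibody moved.
9. **Test the explanation.** Swap Fc regions in both directions where possible. Potency should follow the Fc in co-culture and stay unchanged in conditioned medium. Measure cytokine transcripts to detect altered production, and block CD64, which should push wild type toward the silenced value.

Use these figures only for range-finding. Support is confined to IL-23 and one producer line, and the mechanism is inferred, without confirmation by CD64 blockade in co-culture. Human IgG could shrink the advantage seen in bovine serum, and clinical benefit is unproven.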